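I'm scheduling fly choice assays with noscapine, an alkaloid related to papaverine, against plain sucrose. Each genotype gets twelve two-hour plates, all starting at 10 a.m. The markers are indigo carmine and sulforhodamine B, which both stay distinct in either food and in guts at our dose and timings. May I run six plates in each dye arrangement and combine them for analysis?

Time of day is the usual worry with feeding schedules, but your fixed start takes care of it.

What caught my eye was a test compound sharing food with its tracer. When a compound obscures a tracer, consumption goes unrecorded and looks like rejection. Papaverine does this to indigo carmine, inflating avoidance and understating participation, so it must always go with sulforhodamine B.

That error requires a color to become hard to see, however, and chemical kinship alone doesn't produce it. Both your colors stay distinct in both foods and in the flies, so either arrangement records the meals, and swapping will cancel dye preference as intended.

Go ahead with six and six, spreading genotypes and arrangements evenly across days. For each plate with at least 50% feeding, subtract plain-only flies from noscapine-only flies and divide by all feeders. Then average the two arrangements, treating plates as your replicates.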